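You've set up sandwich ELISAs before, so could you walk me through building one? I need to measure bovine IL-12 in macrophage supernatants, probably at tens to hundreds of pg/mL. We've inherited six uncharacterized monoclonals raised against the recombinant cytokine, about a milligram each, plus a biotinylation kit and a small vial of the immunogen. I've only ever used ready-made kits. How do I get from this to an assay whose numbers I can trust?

Start by finding a compatible antibody pair.

1. Biotinylate 100 µg of each in amine-free buffer, and aliquot the immunogen with BSA.
2. Test all 30 capture/detector combinations with and without 1 ng/mL IL-12. Coat overnight at 2 µg/mL, block with 1% BSA, and detect with 0.5 µg/mL antibody, streptavidin-HRP and TMB, washing between incubations.
3. Titrate the best pairs for signal over background, confirming that they detect stimulated macrophage supernatant.
4. Test free p40 and, ideally, IL-23, since macrophages secrete excess p40. If either reacts, report total p40.
5. Run duplicate standards from 8 to 2,000 pg/mL in your culture medium, including blanks because bovine serum may contribute signal. Use a four-parameter fit.
6. Require 80 to 120% spike recovery, parallel dilutions and between-plate CVs below 15%.

If sensitivity falls short, try poly-HRP streptavidin.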